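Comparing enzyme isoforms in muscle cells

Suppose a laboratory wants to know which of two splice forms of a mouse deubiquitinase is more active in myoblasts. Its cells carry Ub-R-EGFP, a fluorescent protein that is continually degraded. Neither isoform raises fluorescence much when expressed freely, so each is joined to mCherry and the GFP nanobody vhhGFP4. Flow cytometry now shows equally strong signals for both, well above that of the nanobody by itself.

Equal brightness does not establish equal activity. A tightly attached enzyme can stabilize this reporter nearly completely without catalysis, possibly by shielding it or its ubiquitin chains, although the mechanism is unproven. The nanobody alone understates this background. The solution is to reduce affinity until rescue requires a working enzyme.

1. Introduce R35Q into vhhGFP4, at the arginine directly before the conserved tryptophan of framework 2. Arrange the fusion as nanobody, mCherry and enzyme. Expect stabilization by the nanobody alone to fall by tens of times, and active rescue by roughly half. Prepare E103Q separately as an alternative. Together, the two substitutions eliminate useful recruitment.

2. Express each nanobody with the active isoform, with its catalytically dead counterpart and without enzyme. Retain the free isoforms for comparison.

3. Divide transfected cells into logarithmic mCherry bins and fit a four-parameter logistic curve to mean EGFP versus mean mCherry. Set an EGFP threshold from untransfected cells and interpolate M, the mCherry level that reaches it.

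4. Select the nanobody giving the clearest gap between active and dead forms with a strong signal. Persistent brightness in a dead fusion calls for lower affinity. An active fusion no better than free enzyme calls for higher affinity. Where a validated inhibitor is available, verify that it reduces fluorescence.

5. Using the same nanobody for both isoforms, calculate relative activity as M(reference)/M(test). An isoform needing three times as much expression has one third of the activity.

Support for this design comes from shortened USP7 and USP28 in 293T cells, so the active and dead comparison is essential for a new enzyme or host. The reporter also depends on K48-linked chains and bypasses natural substrate recognition. Isoforms that differ only in choosing their substrates may still score alike.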